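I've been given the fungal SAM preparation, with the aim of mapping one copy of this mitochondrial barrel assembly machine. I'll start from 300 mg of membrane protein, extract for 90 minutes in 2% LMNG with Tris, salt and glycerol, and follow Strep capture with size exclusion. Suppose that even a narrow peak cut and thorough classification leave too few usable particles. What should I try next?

Both of those selections come at the end, long after the protein leaves its membrane. If newly uncovered surfaces find each other early, later sorting can only recover whatever escaped.

With SAM, exposed barrel strands join two complexes in opposite orientations, gates open. A shortage of usable particles could therefore mean that much of my protein is in pairs, which a native gel should reveal. I might otherwise blame expression and grow more cells, only to waste those too. Using the pairs would leave the gate conformation uninterpretable.

I would start again from membranes, since I don't know that existing dimers can be undone. At about 10 mg/mL protein, I'd add 200 mM arginine, check for pH 8.0, and add detergent last. Arginine would stay in the wash and elution, but be left out of size exclusion. It probably weakens unspecific contacts, and I should expect only enrichment of monomers.

If that falls short, I'll screen additives on a 20 to 95 °C ramp, watching aggregation as well as unfolding, and carry hits back to extraction. Blue-native PAGE against an untreated preparation, including the final concentrate, will decide which I keep.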